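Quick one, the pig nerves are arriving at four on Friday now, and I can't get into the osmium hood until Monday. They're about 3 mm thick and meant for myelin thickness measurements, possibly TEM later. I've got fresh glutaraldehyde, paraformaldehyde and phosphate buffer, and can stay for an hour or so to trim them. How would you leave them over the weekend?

Leave them at 4 °C in 2.5% glutaraldehyde plus 2% paraformaldehyde in 0.1 M phosphate buffer, pH 7.4. A weekend in this is fine for myelin measurements and TEM.

Get them into fixative immediately, with suitable fume extraction. Because 3 mm is thick and perineurium slows penetration, let them firm up for 20 to 30 minutes, then remove fat and cut 2 to 3 mm lengths with a fresh razor. Split these between fascicles into bundles about 1 mm thick. If you need whole cross sections, cut 1 to 2 mm slices instead. Avoid pinching or stretching, which distorts myelin.

Refrigerate in about 20 volumes of fresh fixative, somewhere they cannot freeze. On Monday, give them three 15 minute buffer rinses before osmium.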